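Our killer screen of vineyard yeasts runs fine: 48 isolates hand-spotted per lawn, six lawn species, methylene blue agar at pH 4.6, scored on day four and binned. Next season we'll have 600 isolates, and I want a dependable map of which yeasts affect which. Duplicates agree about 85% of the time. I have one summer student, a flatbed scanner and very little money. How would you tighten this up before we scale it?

Standardise the lawns first, since their density is the likeliest source of disagreement. Seed about 100,000 cells per mL into buffered agar at 45 °C, pour a fixed volume on a level bench, and incubate at 20 to 22 °C.

Keep the isolates as glycerol stocks in 96-well plates and stamp fresh cultures with a borrowed or homemade 48-pin replicator. With a killer and a non-killer on every plate, six lawns in duplicate come to about 170 plates. Run duplicates on different days with changed positions, and retest disagreements and overlapping halos individually.

Scan on days two, four and seven at 600 dpi with automatic correction off. Measure clear margin and blue edge separately in Fiji, and note any extra growth or changed texture. Scan once more at two weeks before binning, scoring white or raised rings separately, since a lawn can respond late by elongating its cells without clearing or turning blue. How common this is remains unknown. Compare ring and distant lawn under a microscope, and credit a toxin only if a cured producer gives no ring. Label negatives without microscopy "no killing detected; morphology not assessed".

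Have the student pilot this on your existing 48. Check how often positives repeat, because 85% agreement can be mostly shared negatives. If pinning gives weak halos, use a multichannel pipette and 3 µL of dense suspension.

Six lawns won't tell you how the vineyard isolates affect one another, and all 360,000 pairings are out of reach. Group the isolates by killing pattern and, where known, species, then cross about 40 representatives, including non-killers, as both spots and lawns.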